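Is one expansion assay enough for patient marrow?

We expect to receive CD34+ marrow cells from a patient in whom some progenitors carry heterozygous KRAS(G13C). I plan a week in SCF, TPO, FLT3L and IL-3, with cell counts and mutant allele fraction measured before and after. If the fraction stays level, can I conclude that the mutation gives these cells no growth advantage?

Your only medium contains IL-3, so a level fraction would show just that the mutants keep pace in that cocktail. In iPSC-derived blood progenitors, this genotype cycles more and dies less than isogenic wild type in SCF plus FLT3L, but gives fewer cells once IL-3 is included. Results vary between labs, and you need to check your own material. Limited evidence suggests that primary mutants can keep up in all four cytokines. Their behavior in lean medium is unsettled, so assume neither direction.

Divide the sample among your cocktail, SCF/FLT3L and SCF/FLT3L/IL-3, starting with 10 ng/ml IL-3 and 50 ng/ml of the rest. Allow extra lean wells, as viability is likely to be lower. On days zero and seven, count live cells with beads and genotype the live fraction. For a diploid heterozygote, mutant number is total live number × twice the allele fraction. To assess cycling and death by genotype, sort and genotype EdU-positive and negative fractions, and likewise Annexin V fractions.

Set up all three media from the same thaw, and report mutant and wild-type fold expansion for each.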